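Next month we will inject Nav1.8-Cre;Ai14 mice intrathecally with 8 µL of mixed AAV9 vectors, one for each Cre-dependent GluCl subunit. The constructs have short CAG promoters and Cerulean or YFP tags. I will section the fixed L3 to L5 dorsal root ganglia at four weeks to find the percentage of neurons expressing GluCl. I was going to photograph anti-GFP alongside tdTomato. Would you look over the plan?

What catches my eye is the pair of short-CAG GluCl vectors combined with fixed sections. Your tdTomato will be easy to count, but the viral tags stain weakly in this preparation, even at six weeks. Do not take that as evidence of inactive channels.

Set aside RNase-free sections, then immunostain their neighbours alongside uninjected ganglia and plot identically acquired cell intensities. Look for a clear positive group above otherwise matching backgrounds, with little dependence on where you draw the line.

If that is missing, use RNAscope eGFP probe 400281. Follow peroxide and protease pretreatment with 2 hours of hybridisation at 40°C, amplification and TSA Vivid 520 development. Your cutoff is the negative-probe mean plus twice its standard deviation. The result measures mRNA for either subunit, so it does not count complete channels.

Expect up to about a fifth of tag-positive neurons to lack tdTomato, and add injected Cre-negative littermates to measure leak with whichever assay you choose. Stay with anti-GFP only if the separation is clean, and otherwise count the transcripts' signal by neuron.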